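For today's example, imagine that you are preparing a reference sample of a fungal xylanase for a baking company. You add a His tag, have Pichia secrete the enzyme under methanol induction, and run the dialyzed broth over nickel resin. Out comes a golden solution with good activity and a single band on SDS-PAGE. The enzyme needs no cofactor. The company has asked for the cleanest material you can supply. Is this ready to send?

Purify it with an added wash of 1% LDAO, or lauryldimethylamine N-oxide, while the enzyme is still on the resin. Your buffer is 20 mM Tris and 150 mM NaCl at pH 8.0. After twenty column volumes containing 20 mM imidazole, give it twenty containing LDAO, then thirty of plain buffer to rinse out the detergent. Only then do you elute, using 300 mM imidazole.

Why bother? Ask yourselves why an enzyme without a chromophore should be golden. Proteins secreted by this yeast can pick up a pigment that your gel does not report, and it hangs on even through molar salt. And please write down the detergent's name, because the Triton X-100 on your shelf will leave the color where it is.

Now, this wash is known to work only for a few nanobodies, and your enzyme might dislike it. Try a little with and without LDAO, compare activities, and look for lost enzyme in the wash. Then scan both at matched concentrations. You want nothing detectable between 350 and 500 nanometers. If the enzyme cannot tolerate LDAO, try hydrophobic interaction chromatography.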